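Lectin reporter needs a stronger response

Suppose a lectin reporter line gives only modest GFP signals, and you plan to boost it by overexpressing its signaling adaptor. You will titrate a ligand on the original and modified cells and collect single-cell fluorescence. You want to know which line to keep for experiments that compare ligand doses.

Declaring success from a higher maximum or lower EC50 can leave you with the less informative line. In U937 dectin-2 reporters, extra FcRγ improves both figures while raising the baseline, adding noise and cutting channel capacity, the information available about dose, almost in half. For any other pairing or host cell, measure capacity before switching.

To do so, acquire around 100,000 cells from each line over nine or ten doses, one of them zero. Tabulate cells by dose and fluorescence bin. Using H = −Σp log₂p, calculate H(dose) + H(GFP) − H(dose, GFP), and adjust the dose probabilities until the result is as large as possible. Finite samples inflate this estimate, so repeat at several sample sizes N and use the intercept of capacity against 1/N. Randomized data should score close to zero.

Subtracting the background will not help, because it leaves the overlap between doses unchanged. Mannose culture lowers the baseline in the dectin-2 cells, although it is not known to recover capacity.

Adopt the modified line if its corrected capacity is higher. Otherwise, keep the original.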